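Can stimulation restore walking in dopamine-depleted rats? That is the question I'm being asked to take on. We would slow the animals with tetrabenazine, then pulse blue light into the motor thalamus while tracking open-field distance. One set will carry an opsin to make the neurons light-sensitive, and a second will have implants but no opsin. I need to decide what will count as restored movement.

Beating a depleted baseline won't be enough. In mice on 1 mg/kg raclopride, a D2 blocker, locomotion goes up during green ventral hippocampal pulses with no opsin present, yet undrugged opsin-free mice show nothing comparable. If my rats share this tendency, undrugged controls would miss it.

I'll check by running drugged opsin-free rats with and without light, always tethered, counterbalancing order and comparing equivalent minutes. An advantage with light would send me to try connector shielding and retest. Matching rises would have me vary onset and align comparisons in time.

Both sets will then receive tetrabenazine and vehicle in balanced order, with washout and matched light histories. My measure is light-on minus baseline distance per minute, because near-zero baselines wreck percentages. Restoration means a reliably larger gain in drugged opsin rats than in drugged controls.

Our technician asks, "What gets those mice moving, and would the answer change your plan?"

It could be arousal from the flashes or a gradual climb in activity, and neither is proven. Controls sharing the drug, light and clock cover both, so I'm ordering enough tetrabenazine for both sets.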